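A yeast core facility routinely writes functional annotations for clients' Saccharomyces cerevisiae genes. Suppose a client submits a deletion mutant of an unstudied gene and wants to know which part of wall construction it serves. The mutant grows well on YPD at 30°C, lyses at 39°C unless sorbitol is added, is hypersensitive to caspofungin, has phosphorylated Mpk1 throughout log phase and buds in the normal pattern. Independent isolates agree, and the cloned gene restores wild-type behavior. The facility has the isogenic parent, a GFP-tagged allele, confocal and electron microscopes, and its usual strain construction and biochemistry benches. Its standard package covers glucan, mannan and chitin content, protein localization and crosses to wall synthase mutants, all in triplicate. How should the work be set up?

The agreeing isolates and complementation show that losing this gene puts the wall under stress. What else, besides faulty construction, could produce that stress? The wall resists turgor, so an overfilled cell could give the same phenotypes. Mpk1 would signal for reinforcement, caspofungin would block it, and sorbitol would ease the pressure. Polymer measurements and synthase crosses could look abnormal in either case, so they cannot settle the question.

The facility should set up the work in two stages. First, it should measure Zymolyase lysis kinetics and intracellular glycerol, yeast's principal osmolyte, in log-phase mutant and parent. Alongside these, it should remove glycerol synthesis by deleting GPD1 and GPD2 together, then retest the mutant at 39°C against the double deletion alone. If the mutant resists digestion, holds excess glycerol and is rescued, elevated turgor is the better explanation. If it digests quickly, has normal glycerol and still lyses, the usual wall package becomes the second stage. No construction step should be named before that distinction is made.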